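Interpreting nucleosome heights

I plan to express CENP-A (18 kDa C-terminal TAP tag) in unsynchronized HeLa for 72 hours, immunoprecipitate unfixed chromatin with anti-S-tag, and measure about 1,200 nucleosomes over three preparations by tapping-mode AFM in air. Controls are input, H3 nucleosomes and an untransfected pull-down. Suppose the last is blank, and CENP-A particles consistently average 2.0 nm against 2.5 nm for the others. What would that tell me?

AFM in air measures dried particles compressed by the tip, so heights fall well below a nucleosome's roughly 5.5 nm thickness and are best read comparatively. Could the tag explain the difference? One or two copies add roughly 9–18% to the mass, which would tend to raise height, whereas your particles are lower. The tag also hangs from a flexible, exposed tail, making collapse of the core unlikely.

With a blank untransfected pull-down and agreement across three preparations, you can conclude that your CENP-A nucleosomes are about 0.5 nm, or 20%, lower than H3 and bulk nucleosomes under these conditions. That indicates a flatter or more compressible particle, although height alone does not specify its histone composition.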